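Chemical clearing is meant to let microscopists see fluorescent cells deep inside a rice leaf. After brief fixation, however, it can deliver a transparent leaf whose reporter has faded, possibly because the fixative never penetrated properly. Other reporters come through well.

Detergent is similarly meant to give antibodies access to Toxoplasma cysts. Left in throughout staining, it can wash one protein from the margins of mature cysts, making it seem to have moved inward. Either way, gaining access costs some targets their signal, and success with a neighbour guarantees nothing.

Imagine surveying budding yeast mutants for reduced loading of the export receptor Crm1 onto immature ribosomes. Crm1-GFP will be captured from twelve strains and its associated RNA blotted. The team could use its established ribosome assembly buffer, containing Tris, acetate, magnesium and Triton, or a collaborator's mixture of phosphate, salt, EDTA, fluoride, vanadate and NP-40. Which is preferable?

The established buffer has also earned its reputation on neighbours, namely ordinary assembly factors. Crm1's attachment could disappear as the leaf's fluorescence or the cyst's marginal protein does. Even normal cells would then look defective, leaving no way to recognise an interesting mutant.

Indeed, the first buffer can erase all detectable pre-ribosome binding, including that to early 35S RNA. The second recovers 35S, 27S and 20S without supplying the cofactor Ran. The evidence is qualitative, and unlike in the cysts, detergent has not been singled out as the culprit.

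The team should therefore take the second recipe whole: 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors and 0.2% final NP-40. It should confirm all three RNAs in the normal strain before ranking any mutants.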